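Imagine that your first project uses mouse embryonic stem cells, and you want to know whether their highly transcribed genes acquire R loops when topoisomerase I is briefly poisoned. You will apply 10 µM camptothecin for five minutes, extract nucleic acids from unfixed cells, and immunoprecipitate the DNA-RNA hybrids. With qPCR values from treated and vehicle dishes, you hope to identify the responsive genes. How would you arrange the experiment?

Most of you would lyse the moment the timer rang. In cultured human cells, at selected loci, doing so makes transient gains invisible and stable gains weaker. Fifteen minutes without drug brings them out. For your mouse cells, that is something to check for, so put both harvests into your first experiment.

Prepare replicate drug and vehicle dishes for each. Lyse one set immediately. Wash the other with PBS, give it 15 minutes in drug-free medium at 37°C, and then lyse. Use 0.5% SDS and 62.5 µg/ml proteinase K throughout. Carry both through immunoprecipitation and qPCR with your targets, a negative locus, a spike-in and RNase H controls. On parallel dishes, use potassium/SDS precipitation to confirm that recovery returns trapped topoisomerase complexes to near baseline. If it doesn't, find the shortest wait that does.

Now, why would waiting help? We know that camptothecin holds the enzyme on nicked DNA, that SDS makes those nicks permanent, and that washout lets them close. We also know that a crosslinking assay, R-ChIP, sees gains in human cells without any wait. The likely story is that hybrids near open nicks come apart during extraction. That last step is an inference. Hybrids may also form or extend during washout, so the recovered signal need not equal the original gain.

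Does the uncertainty change your bench work? It doesn't, because your comparison tells you whether recovery helps, even though it cannot tell you why. It does mean that you report the interval with every result.

If you see no gains either way, check your drug and your loci. If every gain is at least as large with immediate lysis, use that for those loci. And if recovery reproducibly enlarges any RNase H-sensitive gain, keep the recovery.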